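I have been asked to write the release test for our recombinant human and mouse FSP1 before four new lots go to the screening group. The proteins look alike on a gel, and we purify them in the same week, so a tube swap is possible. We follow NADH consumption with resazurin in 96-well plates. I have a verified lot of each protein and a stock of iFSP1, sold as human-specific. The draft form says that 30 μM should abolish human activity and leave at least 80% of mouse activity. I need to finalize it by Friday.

That 80% line would fail good mouse protein. The label describes how iFSP1 behaves in cells, but I am working with purified enzyme, where the IC50 is roughly 13 μM for mouse and 0.33 μM for human. At 30 μM I should expect about 30% of mouse activity and 1% of human activity to remain. Those IC50 values come from one laboratory, and our constructs may differ, so I need my own curves.

First, I will titrate both verified lots from 0.01 to 100 μM, solubility permitting, in the exact release assay. NADH and resazurin concentrations must stay fixed because IC50 can depend on them.

Next, I will subtract the blank, divide by the solvent rate, and fit fraction remaining = 1/[1 + ([I]/IC50)^h]. A slope of 1 will do for planning, but I will fit h to the real data.

Then comes the choice that matters most. My identity dose will be √(human IC50 × mouse IC50), probably near 2 μM. That should leave about 14% of human and 86% of mouse activity, a gap wide enough to reveal a swap.

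If the screening group insists on 30 μM, I will start with limits of at most 10% remaining for human and 15–50% for mouse. These are unvalidated and only weak evidence of species, so the low-dose well goes in regardless.

I will refine the limits over independent runs with both references on each plate, checking that their ranges do not overlap. Any ambiguous lot gets a full titration or an intact mass measurement.

If I add a supposedly species-independent control such as CP1, it needs a curve for each enzyme too, because similar binding does not guarantee similar inhibition. Finally, I will note on the form that inhibiting purified mouse protein does not make iFSP1 suitable for mouse cells or animals.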